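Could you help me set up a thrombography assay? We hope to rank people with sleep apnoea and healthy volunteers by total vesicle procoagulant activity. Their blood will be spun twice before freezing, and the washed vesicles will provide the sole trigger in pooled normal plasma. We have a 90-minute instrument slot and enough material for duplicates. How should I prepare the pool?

Platelets fragmenting in the freezer would be the obvious fear, but spinning twice beforehand addresses that.

Think instead about how small your input is beside the defences of the medium receiving it. When an inhibitor nearly matches the stimulus, the lowest samples limp along and repeat badly. Your vesicles face tissue factor pathway inhibitor (TFPI), so many healthy curves won't finish, and the bottom of your ranking will be unreliable or missing.

Leave out corn trypsin inhibitor and phospholipid, but you must also neutralise TFPI. Collect into citrate tubes chosen for low contact activation, to keep the blank quiet, and discard the first tube. Spin for 15 minutes at 2,000 g, pool, spin again and store at −80°C. On the day, incubate with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, starting at 100 µg/mL. Use 70 µL of this plasma per well, calibrators included, and 10 µL of vesicles in sample wells. Titrate the antibody until healthy samples finish while blanks remain flat.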